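A pharmacologist naturally assumes that the solvent merely delivers the drug. But give infected mice DMSO with polyethylene glycol, and bacterial growth and inflammation can fall with no drug at all. A good medicine then has less room to show its worth.

An immunologist puts equal trust in the control DNA strand paired with the receptor blocker IRS661. At high doses, though, that strand can dampen the immune response too, narrowing the gap between them. Each researcher is unknowingly comparing two treatments.

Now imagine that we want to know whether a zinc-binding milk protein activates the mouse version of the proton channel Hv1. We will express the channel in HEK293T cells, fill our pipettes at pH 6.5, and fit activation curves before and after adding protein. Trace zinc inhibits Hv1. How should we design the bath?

Many of you will want a chelator throughout, which would make our baseline a treatment as well. It stands where the solvent and the control strand stood, and the channel's remaining capacity to shift is the disease left to cure. With human Hv1 in these cells, 1 mM EGTA shifts activation by about −40 mV and leaves albumin, a real activator, nothing to add, probably through saturated gating. For our channel and protein, we should suspect a false negative and check.

Make the main bath without chelator or added divalent ions. Compare it with protein alone, 1 mM EGTA alone and both, all at pH 7.5. An effect that disappears in EGTA fits either saturation or zinc removal. To distinguish binding from metal removal, use a mutant with weakened zinc binding, modelled on human H140A, and measure association by FRET.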